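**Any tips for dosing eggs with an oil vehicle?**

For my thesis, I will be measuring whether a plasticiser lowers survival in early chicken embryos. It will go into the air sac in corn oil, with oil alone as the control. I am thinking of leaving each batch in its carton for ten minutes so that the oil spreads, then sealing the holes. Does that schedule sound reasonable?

**Best answer**

Embryo deaths can reflect handling as well as dose. With DMSO in the air sac, experience shows that early chick embryos die more often after just a few minutes upright. That has not been established for corn oil, but the cause could be physical, so do not assume oil makes waiting safe.

Skip the ten minutes and use the routine that works with DMSO. Inject one egg, seal it with melted wax and lay it sideways before picking up another. Treat the controls identically, and incubate horizontally with turning throughout.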